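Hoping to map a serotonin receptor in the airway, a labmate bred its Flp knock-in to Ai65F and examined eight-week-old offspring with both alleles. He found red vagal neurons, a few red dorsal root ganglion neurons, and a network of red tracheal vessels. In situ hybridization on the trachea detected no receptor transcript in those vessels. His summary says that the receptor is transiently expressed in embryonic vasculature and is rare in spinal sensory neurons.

Neither conclusion follows yet. Ai65F alone can label vessels in the trachea, bladder and gut, which would also give fluorescence without transcript. Background is the likelier explanation, although it is not widely documented. Before proposing an embryonic history, he should process tracheas and ganglia from reporter-only littermates identically, and pursue development only for labeling that needs Flp. He should also probe both kinds of ganglia for transcript, including their dark neurons. Good vagal labeling is no guarantee of coverage elsewhere, and the cross could be missing most expressing spinal neurons.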